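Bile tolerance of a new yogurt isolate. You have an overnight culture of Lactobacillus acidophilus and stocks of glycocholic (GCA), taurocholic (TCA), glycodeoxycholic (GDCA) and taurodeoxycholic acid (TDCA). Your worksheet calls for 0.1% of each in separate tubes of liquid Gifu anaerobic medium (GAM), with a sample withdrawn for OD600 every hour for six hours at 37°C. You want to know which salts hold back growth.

Lower GDCA to 0.05%, and leave GCA, TCA and TDCA at 0.1%. GAM cultures with 0.1% GDCA can gradually solidify, so a tube that mixes normally at inoculation may be impossible to sample later. Half that dose permits a six-hour run. TDCA needs no reduction, even though it has the same deoxycholate core.

The evidence for gelling is limited, so check your strain and medium batch first. Incubate every condition for six hours, with and without cells, and tilt and pipette hourly.

If a tube thickens, discard its readings, reduce the concentration and retest. Blank subtraction cannot rescue those values, and plating the same culture also requires a representative sample. If you must test 0.1% GDCA or more, find the minimum inhibitory concentration on MRS agar, using about 0.1–0.75% for five days anaerobically.

For tubes that stay fluid, report 100 × treated OD600 / bile-free control OD600, both blank-corrected, and state each dose. To compare toxicity directly, add a set with all four salts at about 1 mM.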